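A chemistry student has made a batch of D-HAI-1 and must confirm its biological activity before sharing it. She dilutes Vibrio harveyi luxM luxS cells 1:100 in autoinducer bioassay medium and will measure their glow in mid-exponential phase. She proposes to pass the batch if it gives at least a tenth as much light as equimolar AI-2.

Unoccupied receptors keep phosphorylating a shared relay, so one signal can leave cells dark.

Would a good batch pass? Probably not, because HAI-1 alone gives around a thousandth of AI-2's light this early.

What should she test instead? She should compare 0.1 µM AI-2 with and without 0.1 µM product, expecting roughly doubled blank-corrected light per unit of optical density. Results differ among labs, so she should check with trusted HAI-1 alongside.

Would overnight brightness show that her compound suffices alone? No, because the cells' own CAI-1 may be contributing by then.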